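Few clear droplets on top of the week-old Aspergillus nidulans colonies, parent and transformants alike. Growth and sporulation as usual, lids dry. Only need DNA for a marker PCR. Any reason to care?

No. Clear droplets on a week-old Aspergillus nidulans colony are ordinary exudate, also called guttation. With the parent doing the same and growth and sporulation normal, you can go ahead with your DNA prep.

For an easy marker PCR, take a little young mycelium from the colony edge, avoiding agar and heavily sporulating patches, since agar and spore pigment can inhibit the reaction. Run the parent as your negative control, and if a crude prep gives no band, try it diluted tenfold before extracting again.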